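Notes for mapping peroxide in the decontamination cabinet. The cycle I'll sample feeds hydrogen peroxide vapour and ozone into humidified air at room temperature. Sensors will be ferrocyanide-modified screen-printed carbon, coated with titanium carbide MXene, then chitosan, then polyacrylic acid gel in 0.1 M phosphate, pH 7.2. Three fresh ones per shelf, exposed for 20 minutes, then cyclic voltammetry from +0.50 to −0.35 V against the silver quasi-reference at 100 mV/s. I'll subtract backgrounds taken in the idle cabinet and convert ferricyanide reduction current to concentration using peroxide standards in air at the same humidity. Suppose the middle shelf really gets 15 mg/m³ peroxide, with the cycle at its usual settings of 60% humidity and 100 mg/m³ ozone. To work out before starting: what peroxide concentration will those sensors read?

This method is calibrated on peroxide in otherwise clean, humid air. It relies on peroxide being the only significant oxidant, because the voltammogram measures accumulated ferricyanide regardless of what produced it.

Oxygen reacts slowly with ferrocyanide and is covered by the background. Alcohols, formaldehyde, phenol and ammonia have no stated source, and the phosphate should buffer traces of acid. None is likely to matter here.

Ozone, however, rapidly oxidises ferrocyanide and is absent from both the idle background and the standards. At 100 mg/m³ it supplies about 2.1 mmol/m³, against 0.44 mmol/m³ of peroxide, and each can oxidise roughly two ferrocyanides. Ozone captured only a fifth as efficiently as peroxide would therefore double the signal. It is far less soluble, and the coatings will consume some, but ferrocyanide dissolving into the wet gel provides a reactive sink that sustains uptake. Low solubility is thus unlikely to protect the measurement.

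The sensors should read well above 15 mg/m³, plausibly by severalfold. Equal capture and conversion would give roughly 85 mg/m³, although that is only an illustration, since uptake, ferrocyanide depletion and MXene oxidation prevent an exact prediction. Before mapping, expose sensors to ozone alone at 100 mg/m³ and 60% humidity for 20 minutes. If the response is substantial, use a peroxide-selective method, such as an impinger with titanium oxysulfate colorimetry checked against ozone, because simple subtraction may fail in the mixture.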